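A biochemist naturally assumes that if a protein needs a methyl group on DNA, removing it will weaken binding. Yet swap thymine for uracil, which lacks that group, and affinity may barely move even though the methyl matters. The complex probably shifts and gains energy elsewhere. An unchanged total can conceal a changed means of reaching it.

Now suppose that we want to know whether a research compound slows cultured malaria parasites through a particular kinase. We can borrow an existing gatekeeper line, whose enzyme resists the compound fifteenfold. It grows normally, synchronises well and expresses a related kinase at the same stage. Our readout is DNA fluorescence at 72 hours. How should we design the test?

Again we have a small substitution judged by an overall result, so anything that makes good the damage will hide it. The gatekeeper change corresponds to the missing methyl, and growth to affinity. Such a mutant can lose half its activity and grow normally, apparently by relying on another kinase. But here there is a twist: our compound may inhibit that helper. Resistance could then vanish or reverse, and we would dismiss a real target.

So first measure phosphorylation of a separate substrate by equal amounts of mutant and wild-type enzyme, without drug. Then plate both lines with our compound, a selective inhibitor of the related kinase, a second target inhibitor that the mutant resists and that spares the relative, and an unrelated drug. If the relative is compensating, the mutant should be hypersensitive to its inhibitor, but to neither of the last two.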